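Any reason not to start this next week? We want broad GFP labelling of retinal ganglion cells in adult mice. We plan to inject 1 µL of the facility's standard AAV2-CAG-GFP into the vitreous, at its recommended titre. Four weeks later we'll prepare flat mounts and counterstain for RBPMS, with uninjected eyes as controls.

Best answer: You are taking the house vector without a comparison, which can go badly when its reputation was earned in other cells or by another route. A mismatch then passes for poor penetration or slow expression. In human kidney cultures, for instance, AAV2 in the medium labels only a small minority of cells, and AAV6 is the one to start with.

That trap requires a gap between where the vector is proven and where it is used, and you have none. Intravitreal AAV2 is the established way to label ganglion cells in living mice, and AAV6's advantage in kidney culture doesn't carry over to them. Keep AAV2, inject as planned and collect at four weeks.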